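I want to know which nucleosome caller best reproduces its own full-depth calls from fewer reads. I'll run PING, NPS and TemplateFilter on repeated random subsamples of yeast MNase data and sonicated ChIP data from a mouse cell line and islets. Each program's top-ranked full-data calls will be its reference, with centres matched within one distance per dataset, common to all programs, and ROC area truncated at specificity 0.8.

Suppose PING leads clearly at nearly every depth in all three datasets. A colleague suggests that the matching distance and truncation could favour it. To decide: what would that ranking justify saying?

Each program is scored against its own full-depth calls, so this measures stability as reads are removed. A caller could be consistently wrong and still score well, but reproducing its own calls is exactly the question here, so the reference fits.

Could the scoring choices have produced the lead? A tight matching distance rewards centres that stay put, while a loose one mainly rewards finding the same nucleosomes again. Both are aspects of reproducibility, and every program faces the same tolerance. Any fixed offset in how a program defines centres cancels against its own reference. Truncating at specificity 0.8 keeps false-positive rates from 0 to 20%, the range in which calls would be used, so a rival overtaking beyond it would have little practical value.

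Different settings could change the margins or swap a near tie. To explain this result, they would have to create a clear advantage across nearly all depths, in both sharply defined MNase data and much more diffuse sonicated ChIP data. Nothing in the design suggests that, and repeated subsampling makes a lucky draw unlikely.

The ranking justifies saying that, of these three programs and on these datasets, PING best reproduces its top-ranked full-depth nucleosome calls from fewer reads. I'll report it that way, stating the matching distances and truncation, and choose PING where robustness to lower depth is the priority.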